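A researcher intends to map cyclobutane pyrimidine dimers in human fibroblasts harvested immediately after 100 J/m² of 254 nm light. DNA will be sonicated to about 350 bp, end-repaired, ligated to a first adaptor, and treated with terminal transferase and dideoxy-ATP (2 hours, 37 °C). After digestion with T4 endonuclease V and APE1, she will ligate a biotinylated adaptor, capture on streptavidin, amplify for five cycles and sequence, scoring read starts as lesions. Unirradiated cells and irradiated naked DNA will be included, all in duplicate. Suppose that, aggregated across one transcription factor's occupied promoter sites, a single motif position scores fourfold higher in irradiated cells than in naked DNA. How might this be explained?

T4 endonuclease V cuts at dimers, and APE1 leaves a 3′ hydroxyl that can accept the biotinylated adaptor, so read starts mark lesions at single-nucleotide resolution. The naked DNA has the same sequence and goes through the same processing, so pyrimidine content and sequence biases in ligation or amplification largely cancel in the ratio. Immediate harvest leaves too little time for repair to shape the pattern.

One might wonder whether ends that escaped dideoxy blocking are being scored as lesions. To produce this result, they would have to pile up at one motif position in the cellular sample only. Sonication breaks are broadly distributed, and both samples are sheared as purified DNA, so leftover ends should add diffuse background that tends to shrink the ratio. Any breaks already present in the cells would also show in the unirradiated control.

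That leaves a difference in how the DNA reacts while it is being irradiated. Dimer formation requires the 5,6 double bonds of adjacent pyrimidines to be close and well aligned when a photon is absorbed. A bound protein can bend or untwist one base step into that geometry while leaving neighboring steps unaffected or protected, which accounts for a peak at a single position.

The best explanation is that the bound transcription factor holds that dipyrimidine in a more photoreactive conformation, making it about four times as likely to form a dimer.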